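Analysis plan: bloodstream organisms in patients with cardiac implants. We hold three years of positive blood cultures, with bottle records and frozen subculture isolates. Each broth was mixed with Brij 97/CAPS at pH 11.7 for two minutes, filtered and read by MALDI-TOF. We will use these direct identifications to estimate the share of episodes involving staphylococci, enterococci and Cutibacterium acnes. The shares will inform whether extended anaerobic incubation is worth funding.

Shares will be calculated from colony identifications, including bottles with no direct result. Direct calls could miss nearly all C. acnes and wrongly argue against funding. Despite its thick wall, this species reportedly lyses in the buffer and is lost during filtration.

Evidence is limited and laboratories disagree, so we will check each species locally by dividing correct direct identifications by subculture-confirmed bottles. Direct counts will be accepted only for species that also identify after buffer treatment of seeded, blood-containing bottles, with Escherichia coli as the positive control.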